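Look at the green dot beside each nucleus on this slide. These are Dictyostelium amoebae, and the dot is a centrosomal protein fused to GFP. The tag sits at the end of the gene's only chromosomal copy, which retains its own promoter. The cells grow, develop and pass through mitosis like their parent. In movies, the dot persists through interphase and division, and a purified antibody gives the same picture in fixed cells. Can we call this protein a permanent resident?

Pictures like these arise either because a protein really stays or because an overproduced fusion lingers while an antibody happens to recognize some permanent neighbor. That second possibility is why agreement between overexpression and staining cannot settle timing. But remember where our tag sits. The cell makes this fusion from its own gene under its own promoter, and the line is healthy. We have no added expression to explain the persistence, and our conclusion does not depend on the antibody. So yes, report it as centrosomal throughout the cycle.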